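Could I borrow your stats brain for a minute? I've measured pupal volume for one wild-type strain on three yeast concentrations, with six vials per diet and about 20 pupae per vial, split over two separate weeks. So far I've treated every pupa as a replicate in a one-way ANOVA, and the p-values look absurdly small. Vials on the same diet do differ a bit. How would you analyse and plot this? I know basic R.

Treat the vial as your replicate, giving six per diet. Diet was applied to vials, and pupae sharing one are not independent, so counting all 360 separately makes your p-values too small.

I'd average each vial and include week as a block, assuming every diet was run in both weeks. With one row per pupa in a data frame called d:

```r
d$diet <- factor(d$diet)
d$week <- factor(d$week)
d$id <- interaction(d$week, d$diet, d$vial, drop = TRUE)
v <- aggregate(volume ~ diet + week + id, d, mean)

fit <- lm(volume ~ week + diet, v)
anova(fit)

library(emmeans)
summary(pairs(emmeans(fit, "diet")), infer = TRUE)
```

This gives the differences between diets with Tukey-adjusted confidence intervals and p-values. A few things are worth checking:

- Look at `plot(fit)`, and use log volume if the spread grows with the mean.
- Try `week * diet` to see whether the effect differs between weeks. Keep week fixed, since two levels are too few to estimate a variance well.
- If pupal counts vary a lot, or you recorded individual sex, use `lmer(volume ~ week + diet + (1 | id), d)` from lmerTest, adding sex as needed. With balanced data, it will give much the same answer.

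For the figure, show the pupae faintly with the vial means on top:

```r
library(ggplot2)
ggplot(d, aes(diet, volume)) +
  geom_jitter(width = 0.2, height = 0, alpha = 0.15) +
  geom_jitter(data = v, aes(colour = week),
              width = 0.1, height = 0, size = 3) +
  theme_classic()
```

Report the differences and their intervals, and state in the legend that n is six vials per diet, with about 20 pupae each, over two weeks. If the intervals are too wide, add vials or a third week, which will help more than measuring extra pupae per vial.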